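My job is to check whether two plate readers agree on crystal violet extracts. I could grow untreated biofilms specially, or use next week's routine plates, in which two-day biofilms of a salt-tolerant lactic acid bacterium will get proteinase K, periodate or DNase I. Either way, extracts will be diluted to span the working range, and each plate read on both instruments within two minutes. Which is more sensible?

Evaporation between readings should be negligible in two minutes. I do pause over treatments that may change how strongly a sample stains, since colour then stops tracking amount. Protease and periodate can make these biofilms darker, perhaps by loosening cells that remain attached. DNase can make them paler despite the salt, which suggests that DNA holds them together.

To mislead me, however, that would have to feed into a conclusion about biomass. I'm comparing two readings of the same purple liquid. Any extra dye is there for both instruments, and can't create a disagreement between them.

I'll use the routine plates as they come, read each on both machines, and plot the difference against the mean for every well. No special cultures or cell counts are needed.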